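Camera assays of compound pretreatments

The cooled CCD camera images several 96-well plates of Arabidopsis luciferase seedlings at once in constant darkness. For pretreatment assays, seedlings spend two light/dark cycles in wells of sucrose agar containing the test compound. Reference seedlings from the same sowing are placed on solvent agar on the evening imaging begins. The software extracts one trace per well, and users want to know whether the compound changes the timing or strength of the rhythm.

This design needs matched controls. Two cycles in the wells can themselves damp rhythms and delay peaks by about two hours, whichever detector records them, so an inert compound could look active.

1. First image solvent controls given zero to three cycles in the wells, all the same age at recording. The evidence comes from one laboratory and mainly one reporter, so you need your own baseline.
2. Choose the shortest workable pretreatment, since deterioration builds with each cycle. Add enough seedlings to cover the failure rate you observed.
3. Load treated and solvent seedlings together. This matters most, because otherwise the compound and the stay cannot be separated.
4. Fit one window of at least three cycles throughout and read phase at the second peak, so that estimates are comparable.
5. Report the percentage of failed fits, and calculate (sum of fitted relative amplitude errors + number of failures) / total seedlings. Higher scores mean weaker rhythms, which fitted seedlings alone would understate.
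6. Inspect the controls before claiming stronger or earlier rhythms, because a compound may partly be preventing their decline.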